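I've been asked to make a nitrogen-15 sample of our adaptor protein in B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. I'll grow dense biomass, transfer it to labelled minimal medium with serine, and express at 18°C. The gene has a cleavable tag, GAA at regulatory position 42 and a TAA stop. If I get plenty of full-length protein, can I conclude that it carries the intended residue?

I'd be judging a product by its amount, which is unsafe whenever a second process can supply something that looks the same. In this host, that happens with phosphoserine encoded at an amber codon. Under dense labelling conditions, near-cognate tRNAs fill the site with ordinary amino acids, so the yield stays high while most of the protein can lack phosphate.

But that requires an amber codon for them to misread. Position 42 is GAA, an ordinary glutamate codon with its own tRNA, and release factor 2 handles the TAA stop. Nothing in this gene depends on amber suppression.

So yes, I can take the full-length product to be the glutamate variant, as I would for any sequenced construct. I'll keep the dense transfer, express at 18°C and purify as usual.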